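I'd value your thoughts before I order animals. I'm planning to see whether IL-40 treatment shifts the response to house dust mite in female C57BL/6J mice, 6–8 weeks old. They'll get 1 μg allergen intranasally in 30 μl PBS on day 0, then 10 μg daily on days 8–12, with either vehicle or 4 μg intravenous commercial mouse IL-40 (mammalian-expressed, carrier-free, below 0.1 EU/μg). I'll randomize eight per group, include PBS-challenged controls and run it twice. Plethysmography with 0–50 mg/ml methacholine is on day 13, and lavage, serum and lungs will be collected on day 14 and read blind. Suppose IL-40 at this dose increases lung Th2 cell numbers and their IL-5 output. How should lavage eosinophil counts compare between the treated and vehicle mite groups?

IL-5 drives eosinophil production in the marrow, release into blood and survival in tissue, while the mite challenge supplies the signals that draw these cells into the airways. More lung Th2 cells making more IL-5 should therefore enlarge the population available to lavage. Day 14, two days after the last of five challenges, falls well within the period of established eosinophilia.

A ceiling is the main possible limitation. If vehicle-treated mice already recruited eosinophils maximally, extra IL-5 would add little. However, 1 μg sensitization followed by 10 μg challenges is a moderate regimen that should leave room for an increase, although extract potency varies by lot. The eosinophil percentage can level off well before the absolute count does.

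Endotoxin in the protein could also alter the response, but each injection contains less than 0.4 EU, roughly 40 pg, which is far too little to be a plausible driver. Methacholine on day 13 is similarly unlikely to matter, since its bronchoconstriction is brief, both groups receive it, and lavage follows a day later.

Lavage eosinophil counts should be higher in the IL-40-treated mite group than in the vehicle mite group, with both well above the PBS-challenged controls, which should have almost none. The size of the increase cannot be predicted from the supposition and need not be proportional to IL-5. Absolute eosinophils per lavage, with consistent fluid recovery, are the appropriate readout, and none of these concerns calls for changing the design before ordering animals.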